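Anyone studying polymer–detergent films with neutrons would naturally assume that swapping hydrogen for deuterium leaves the structure alone. Yet buried layers can appear in some isotopic mixtures and not others, possibly because deuterium shifts assembly. Forcing one structure on all can distort the fitted surface layer. Generally, adjustable quantities compensate for a mistaken constraint.

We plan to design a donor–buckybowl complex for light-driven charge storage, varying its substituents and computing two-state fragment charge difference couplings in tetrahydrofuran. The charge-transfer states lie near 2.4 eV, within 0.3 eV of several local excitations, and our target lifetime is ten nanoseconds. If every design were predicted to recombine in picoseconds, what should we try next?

Notice that every prediction would share one untested structure. The cases match in logic, though not in mechanism.

| Role | Film | Complex |
|---|---|---|
| Imposed | One structure | Two isolated states |
| Omitted | Differences between mixtures | Mixing with other states |
| Distorted | Surface layer | Coupling |

The mixing probably adds a false off-diagonal charge difference, which the energy gap scales up. We could discard good designs for a short lifetime that they don't have.

The fact to learn is that recombination can suffer most, however distant the ground state. Its couplings can be exaggerated 30- to 100-fold, even for fairly pure states, against at most about threefold either way for separation. Evidence across labs is mixed, so test for it before redesigning anything.

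Recompute with the ground state and all low-lying excited states in one charge-difference matrix. Diagonalize it, carry the Hamiltonian into that basis, and rediagonalize the neutral and charge-transfer blocks separately. Include more states until the couplings between blocks hold steady. If recombination couplings fall sharply, recalculate every lifetime from the new values.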